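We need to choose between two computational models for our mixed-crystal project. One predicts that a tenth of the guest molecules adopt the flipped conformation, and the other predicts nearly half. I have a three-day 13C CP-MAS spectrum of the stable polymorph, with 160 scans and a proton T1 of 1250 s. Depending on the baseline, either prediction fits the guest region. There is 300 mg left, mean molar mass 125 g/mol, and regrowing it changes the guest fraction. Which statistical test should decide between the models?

No test will separate them while the baseline controls the answer. You need a better spectrum, and merely doubling your signal-to-noise would take twelve days. Solvent-free milling with a copper salt can cut T1 to the order of a second, offering around thirty times the sensitivity in equal time.

Keep half the powder untouched and record its diffraction pattern. Ball-mill the other 150 mg dry with 2.6 mg of anhydrous CuCl2, which is 1.6 mol%, for 30 minutes at 30 Hz. Success is not established for most solids, so check for new reflections, shifted peaks and amorphous background. If you find any, retry more gently on fresh powder.

Determine T1 by saturation recovery over 0.01–30 s, including a few far longer delays for unaffected material. Then collect tens of thousands of scans spaced by 1.3 × T1.

Now fit the flipped fraction, including baseline variation in its uncertainty, and see which prediction falls within that interval. Before rejecting either model, seek confirmation from an undoped crystal, because milling could shift the populations themselves.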